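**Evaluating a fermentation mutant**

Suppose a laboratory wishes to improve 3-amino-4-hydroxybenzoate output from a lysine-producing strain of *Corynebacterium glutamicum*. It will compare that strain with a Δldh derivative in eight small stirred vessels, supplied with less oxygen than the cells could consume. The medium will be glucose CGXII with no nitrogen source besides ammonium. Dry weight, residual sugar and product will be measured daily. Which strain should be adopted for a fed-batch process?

Growth is a poor guide to this choice. The mutant forms less biomass under these conditions, yet reaches a higher titre. Adding urea improves its growth by an unknown mechanism. In fed-batch with urea, it keeps pace with the parent for about three days and finishes roughly a third higher in titre and yield.

The evidence covers only one strain, and urea's own effect on production is not established. Grow mutant and parent with and without urea, in replicate, comparing doses and measuring both biomass and titre. Hold agitation, aeration and volume constant. Workable conditions are 90 mL in a 200 mL jar at 26 °C, 200 rpm and 0.5 vvm, with ammonia holding pH at 7.0.

Follow by-products in both batch and fed-batch. The mutant makes much less acid than its parent in urea-free batch, but in fed-batch with urea it makes more acetate and, temporarily, more succinate.

If urea improves growth without lowering titre, supply it to both strains in fed-batch. Adopt the one with the better titre and yield in that shared medium.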